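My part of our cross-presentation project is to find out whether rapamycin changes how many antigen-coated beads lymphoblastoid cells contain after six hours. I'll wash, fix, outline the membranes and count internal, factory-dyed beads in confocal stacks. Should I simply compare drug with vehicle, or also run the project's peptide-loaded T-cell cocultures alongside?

A wide-acting inhibitor and a fluorescent readout make me pause. If cells must manufacture or transmit a signal, treatment can distort it along the way. That's the difficulty with our IFN-γ assay: rapamycin can lower it after washout, even with minimal peptide and seemingly healthy cells. There, processing claims need a difference from matched peptide that uptake can't explain.

But what must the cells do to make my beads visible? The dye is put in at the factory, and I'm counting objects in fixed samples. No expression, processing or T-cell response is required, so the drug has no reporting step to suppress.

I'll take the simple comparison. I'll split each culture between rapamycin and vehicle, give equal bead doses, and report internal beads per cell.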